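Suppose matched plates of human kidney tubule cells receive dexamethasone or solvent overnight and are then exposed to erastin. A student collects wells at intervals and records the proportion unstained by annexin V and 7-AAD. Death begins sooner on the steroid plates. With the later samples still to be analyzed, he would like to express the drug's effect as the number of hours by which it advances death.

Let S(t) and C(t) be the viable fractions with steroid and solvent. A pure advance of d hours means S(t) = C(t + d). Because survival only declines, this model forces R(t) = S(t)/C(t) to stay at or below 1.

Now let surviving cells die at rates s(t) and c(t). Ignoring growth and cell loss, dS/dt = −sS and dC/dt = −cC. With equal starting viability,

ln R(t) = ∫₀ᵗ [c(u) − s(u)] du.

These rates depend on both antioxidant defense and available iron. Dexamethasone drains glutathione, so s can initially exceed c. Its receptor also drives ferritin production, and lower labile iron may later hold s below c. Once that advantage repays the early deficit, R exceeds 1, which no advance can produce.

The student should therefore calculate R per replicate at each time, continuing until most controls die. Opposite effects plus a treatment-by-time interaction establish reversal. He should measure glutathione, ferritin and labile iron in both phases. Crossing is known from only one line, and the mechanism remains an inference that iron repletion could test.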